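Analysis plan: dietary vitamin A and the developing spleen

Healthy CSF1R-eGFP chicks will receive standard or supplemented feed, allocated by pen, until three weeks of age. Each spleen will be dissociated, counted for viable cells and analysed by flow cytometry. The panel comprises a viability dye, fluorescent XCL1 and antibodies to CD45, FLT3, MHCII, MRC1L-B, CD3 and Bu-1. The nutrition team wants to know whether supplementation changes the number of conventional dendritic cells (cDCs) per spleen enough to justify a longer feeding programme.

Base the diet comparison on all FLT3-high XCR1-positive cells, with no requirement for eGFP. Approximately a fifth of splenic cDCs in this line express little or no reporter while retaining the same surface CSF1R. Counting only green cells would understate the totals, and any difference in reporter expression between groups could be mistaken for an effect on cDC number.

Each sample will be processed as follows.

1. Events will be acquired without an eGFP threshold and gated on broad leukocyte scatter, then on singlets.
2. Dead cells will be removed, because they bind XCL1 nonspecifically, and CD45-positive cells will be retained.
3. All retained cells will be plotted for FLT3 against XCL1 binding, which reports XCR1. A fluorescence-minus-one control will fix the XCR1 boundary. The FLT3 boundary will follow the lower edge of the bright cluster, excluding weakly stained cells.
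4. Total cDCs will equal (FLT3-high XCR1-positive events ÷ live singlet events) × viable cells recovered from that preparation.
5. The cDCs will then be divided by eGFP, against a non-transgenic control, for description only.

Before diets are unmasked, the analyst will verify that nearly all FLT3-high cells bind XCL1 and that the final gate contains an eGFP-negative or low minority. If it does not, the gate hierarchy and acquisition settings will be inspected. Both fractions should be MHCII-high and lack MRC1L-B, CD3 and Bu-1.

Log-transformed totals will be compared between diets with pen as the experimental unit. The decision on further feeding work will rest on the ratio of geometric means and its 95% confidence interval.

No fixed adjustment for reporter-negative cells will be used, because their expected share is only loosely established. It will be measured and reported for each bird. Conclusions will cover FLT3-high XCR1-positive cDCs, since other dendritic cell types might express less FLT3.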